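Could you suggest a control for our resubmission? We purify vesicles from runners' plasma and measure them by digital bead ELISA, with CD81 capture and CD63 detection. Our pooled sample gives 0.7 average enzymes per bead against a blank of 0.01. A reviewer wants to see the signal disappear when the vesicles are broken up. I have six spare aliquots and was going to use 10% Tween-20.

Use prolonged sonication without detergent. Tween-20 could push your reading up, approaching threefold at 15%, probably by making extra fragments that still display CD81 and CD63.

Give five matched aliquots 0, 5, 10, 20 and 30 minutes of sonication, keeping them cold. Load equal amounts and report (treated − blank)/(untreated − blank) in enzymes per bead. Your control is the shortest treatment that settles near the blank, likely around 20 minutes. Show the reviewer the whole curve, because this approach has had little validation and sonicators vary.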